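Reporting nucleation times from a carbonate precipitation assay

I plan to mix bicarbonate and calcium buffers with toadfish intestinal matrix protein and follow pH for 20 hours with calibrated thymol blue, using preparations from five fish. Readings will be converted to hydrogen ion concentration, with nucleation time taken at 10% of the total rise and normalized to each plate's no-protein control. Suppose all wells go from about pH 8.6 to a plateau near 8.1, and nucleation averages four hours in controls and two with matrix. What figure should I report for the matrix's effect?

The dye responds to the acidification that accompanies removal of carbonate into mineral. Going from pH 8.6 to 8.1 raises hydrogen ion concentration from about 2.5 to 7.9 nM, so the 10% threshold is about 3.1 nM, or pH 8.51. Because all wells share their starting point and plateau, this threshold represents essentially the same extent of reaction in each. An inactive matrix would give overlapping curves and a normalized time of 1.

One concern is that something other than precipitation moves the pH. Acid or buffer carried in with the protein would shift the starting value or the total change, and neither differs here. Carbon dioxide loss from a bicarbonate-rich mixture would tend to raise the pH. Even contaminating carbonic anhydrase would only accelerate an equilibration that already takes seconds to minutes, which is a poor explanation for a two-hour advance.

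Crystals also scatter light, adding absorbance that opposes the dye's fading. This can bias the apparent pH, especially late in the run. However, the threshold falls early, when little mineral is present, and the matching plateaus argue against a large optical difference between treatments. Scattering would have to hide the controls' onset selectively for two hours to create this result, which is unlikely.

Finally, reaching the threshold requires some crystal growth as well as nucleation. Faster early growth could therefore contribute, but this limits the mechanistic interpretation without changing the measured time.

The figure to report is a normalized nucleation time of about 0.5, meaning that matrix shortened the time to nucleation by 50%, from four hours to two. It should be given as the mean and spread of the five preparations' ratios to their plate controls, with nucleation defined as 10% of the total hydrogen ion rise. It describes earlier onset and does not imply twice as much mineral.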